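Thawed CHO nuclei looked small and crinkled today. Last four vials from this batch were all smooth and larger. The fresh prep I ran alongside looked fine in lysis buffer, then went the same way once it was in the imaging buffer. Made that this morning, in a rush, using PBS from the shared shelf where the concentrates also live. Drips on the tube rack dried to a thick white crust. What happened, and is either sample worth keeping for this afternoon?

The imaging buffer was almost certainly made with 10x PBS instead of 1x. Both samples shrivelled in it, the fresh nuclei were fine beforehand, and the thick crust suggests far too much salt. The remaining frozen vials are probably fine.

Neither exposed sample is worth measuring. Roughly 1.4 M salt strips proteins, including some histones, from chromatin, so even nuclei that round up again can't be trusted. Any fresh prep that never met the imaging buffer is worth keeping if it has stayed cold and still looks intact.

For this afternoon:

1. Check the suspect buffer's conductivity if a meter is handy. Expect about 15 mS/cm for 1x PBS and several times that for concentrate.
2. Remake the buffer from a sealed or clearly labelled 1x bottle, checking the additive calculations too.
3. Wash any unexposed fresh nuclei out of lysis buffer, or thaw another vial.
4. Put a few microlitres into the old and new buffers and compare after 10 minutes. Crinkling in only the old one confirms the cause, and you can carry on with the rest.

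If both look bad, try plain 1x PBS and add the other components individually, starting with any magnesium or calcium, since an excess also shrinks nuclei. Put bright tape on the concentrates before they go back on the shelf.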